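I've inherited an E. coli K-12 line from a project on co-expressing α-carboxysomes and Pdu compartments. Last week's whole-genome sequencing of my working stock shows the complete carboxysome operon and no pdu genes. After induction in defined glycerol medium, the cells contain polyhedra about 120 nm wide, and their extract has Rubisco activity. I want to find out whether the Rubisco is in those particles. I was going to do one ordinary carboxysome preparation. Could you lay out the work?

Your single preparation is the right choice. When cells make both α-carboxysomes and Pdu compartments, one purification can miss a population, so the culture has to be split between two procedures. Your stock has no pdu genes and therefore no Pdu population to miss. Use the whole harvest for carboxysomes.

1. Make TEMB, which contains 10 mM Tris-HCl at pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. Collect the induced cells and wash them in it.
2. Suspend the washed cells in TEMB supplemented with 10% CelLytic B and protease inhibitors. Keep the tube cold and give it twelve 30-second bursts of sonication, pausing for 30 seconds between them. Set aside a little lysate.
3. Remove debris with 10 minutes at 12,000 × g. Transfer the supernatant and collect the particles at 47,000 × g, starting with a 30-minute spin. Keep samples of whatever you would otherwise throw away.
4. Take up the pellet in TEMB, layer it on 10–50% sucrose and centrifuge for 30 minutes at 105,000 × g.
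5. Collect fractions and immunoblot for Rubisco and a carboxysome shell protein. The particles should lie around 40% sucrose, but let the blot decide which fractions you keep.
6. Measure Rubisco activity in those fractions, and use electron microscopy to see whether they contain intact, filled shells or aggregates.

If activity and shell protein peak together in fractions containing intact particles, you have good evidence that Rubisco is encapsulated. Some soluble Rubisco would be unsurprising, because packaging can be incomplete and shells can break during handling. Should the particle fractions be inactive, assay your saved lysate, pellet and supernatant to see where the enzyme went before deciding that loading failed.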